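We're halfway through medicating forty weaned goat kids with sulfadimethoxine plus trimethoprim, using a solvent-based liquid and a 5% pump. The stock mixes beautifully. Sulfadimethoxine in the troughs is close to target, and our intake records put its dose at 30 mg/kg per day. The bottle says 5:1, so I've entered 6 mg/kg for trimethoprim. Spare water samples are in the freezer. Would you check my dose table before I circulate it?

Assay the spare trough samples for trimethoprim, and replace the 6 mg/kg with "not determined" until you have results. Footnote that figure as nominal, saying that the kids may have received far less.

Trimethoprim can reach a trough at only around 5% of target with sulfadimethoxine almost unaffected. Precipitation is the suspected reason, and neither solvent nor good mixing guarantees delivery. That rough figure rests on limited evidence, so measure your own loss instead of adjusting by it.

For the remaining days, collect stock and water from several troughs before each new batch and about 1, 4, 8 and 12 hours later. Request both drugs throughout. Multiply each trough concentration in mg/L by the corresponding intake in L/kg, then total the intervals for each day. Those totals belong in your table.

Should trimethoprim alone remain below target, check the stock results to see whether the loss precedes the pump. Try half-strength stock at 10%, or another formulation, and verify by assay. Watch for sediment daily, flush afterwards and keep sampling for several days.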